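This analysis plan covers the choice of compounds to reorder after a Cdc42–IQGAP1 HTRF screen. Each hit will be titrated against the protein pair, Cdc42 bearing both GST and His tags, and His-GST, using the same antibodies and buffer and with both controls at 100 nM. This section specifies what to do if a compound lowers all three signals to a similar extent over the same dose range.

A His-GST well contains neither Cdc42 nor IQGAP1, so signal loss there cannot come from separating them. Rejection is premature when a hit lowers dual-tagged Cdc42 but spares His-GST, because some disruptors of the native complex behave that way. Such a hit would go to a binding assay.

The compound covered here lowers His-GST at the doses active in the primary screen, so the ordinary interpretation holds. We will overlay the three curves, each normalised to its vehicle wells, record assay interference, and exclude the compound from the reorder.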